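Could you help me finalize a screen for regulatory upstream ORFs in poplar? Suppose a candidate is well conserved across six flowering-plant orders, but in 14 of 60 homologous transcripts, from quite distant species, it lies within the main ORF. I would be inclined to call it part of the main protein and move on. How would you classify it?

Calling it a fragment now could throw away a regulator. One real regulatory uORF family in flowering plants appears fused to the main ORF in about a quarter of records, even across distant species.

Calculate fused / (fused + separate) from at least ten transcripts, and keep conserved candidates below 0.3. That cutoff is serviceable, although not demonstrably better than others. Yours would score 14/60, or 0.23, and pass. Suspected fragments can score similarly, however, so passing cannot settle a widely fused or borderline case. Keep yours and list it as unresolved.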